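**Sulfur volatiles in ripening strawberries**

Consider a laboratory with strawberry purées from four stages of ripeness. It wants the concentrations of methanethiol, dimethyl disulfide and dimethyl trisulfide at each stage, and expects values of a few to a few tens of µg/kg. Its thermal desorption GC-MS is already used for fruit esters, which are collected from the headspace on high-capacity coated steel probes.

A sampler cannot be chosen by its coating alone. Steel-cored probes, including carbon-containing types, may return no methanethiol peak while exaggerating polysulfides. Thiol oxidation on the metal is a plausible but unconfirmed cause. Use thin-film SPME for surface area, together with one glass-jacketed PDMS stir bar for capacity.

Condition both under nitrogen at 230 °C for an hour, or three hours between uses. Hang them at a fixed depth over 3 g of purée and internal standard in a sealed 20 mL vial, and leave unstirred at 40 °C for 150 minutes. Desorb both in one tube, splitless, ramping to 240 °C. Trap on Tenax TA at −10 °C, then release at 240 °C onto a wax column.

Calibrate each compound in purée, expecting methanethiol to respond nearly a hundred times more weakly than the others. Because experience varies between laboratories, first add methanethiol alone at about 10 µg/kg. It should be detected without raising the polysulfides. Any result below 5 µg/kg needs verification with spikes at that level.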